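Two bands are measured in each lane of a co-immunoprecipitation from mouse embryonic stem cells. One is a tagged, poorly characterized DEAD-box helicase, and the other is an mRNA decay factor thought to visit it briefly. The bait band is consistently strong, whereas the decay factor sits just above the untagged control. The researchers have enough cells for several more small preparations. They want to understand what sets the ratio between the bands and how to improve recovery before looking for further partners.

Let f be the fraction of bait carrying partner at lysis, k the release rate, and t the handling time. Ignoring rebinding and background, partner signal divided by bait signal is proportional to f × exp(−kt).

ATP turnover can increase k. A motif II E→Q mutation suppresses turnover, but may also disturb partner binding, lowering f or speeding dissociation. The product can therefore fall even if RNA stays clamped.

Full-length wild type preserves f. Because hydrolysis requires magnesium, removing the metal at lysis may then lower k. So replace magnesium with 1 mM EDTA, add no ATP, bind for an hour at 4°C, and keep EDTA through three washes.

However, k also depends on bound nucleotide, in opposite directions for different partners. Hence run two more preparations, using 5 mM magnesium acetate with and without ATP or AMP-PNP. Select the best bait-normalized enrichment over the control, but retain both nucleotide states for discovery.

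This argument fails for metal-dependent complexes, and experimental support is sparse, so trust your measured ratios over the prediction.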